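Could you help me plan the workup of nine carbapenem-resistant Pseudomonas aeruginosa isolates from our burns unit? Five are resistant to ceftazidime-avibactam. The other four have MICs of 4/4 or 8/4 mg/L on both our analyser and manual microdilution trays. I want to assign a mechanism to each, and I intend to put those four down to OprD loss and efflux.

Test all nine for VIM, IMP and NDM genes before assigning anything. Some isolates with a functioning metallo-β-lactamase look susceptible because ordinary broth is short of the zinc the enzyme needs, in manual trays as well as analysers. The proportion differs among collections, and no species is safely exempt.

For any susceptible carrier, tell the unit that the MIC is unreliable. Then run the EDTA-modified carbapenem inactivation test. Activity that EDTA blocks makes zinc a plausible explanation. If there is no activity, sequence the gene, which may be truncated.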